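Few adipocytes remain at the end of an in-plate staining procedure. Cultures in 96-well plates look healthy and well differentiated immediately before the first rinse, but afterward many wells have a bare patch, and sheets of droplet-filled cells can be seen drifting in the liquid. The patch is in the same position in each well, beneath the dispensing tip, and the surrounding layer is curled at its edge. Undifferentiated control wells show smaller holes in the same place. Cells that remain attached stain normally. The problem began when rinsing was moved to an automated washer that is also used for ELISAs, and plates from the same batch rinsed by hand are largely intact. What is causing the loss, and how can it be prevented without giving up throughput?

The washer's dispense jet is almost certainly punching through the monolayer, which then peels back. ELISA programs deliver liquid far too forcefully for cells, and the fixed position under the tip, together with the intact hand-rinsed plates, fits this well. Adipocytes suffer most because they are buoyant, loosely attached and joined by matrix into a sheet.

Save a separate cell program with the lowest dispense rate, and offset the tips so that liquid runs down the wall. Turn off bottom washing, crosswise aspiration and shaking. Slow the aspiration and raise the pins to leave about 50 µL, which cushions the next addition. Three or four exchanges of 150–200 µL should rinse adequately. Use PBS with calcium and magnesium at room temperature or warmer, and flush the lines thoroughly first, since ELISA buffer usually contains Tween.

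If your stain allows it, also fix before the first rinse. Gently add an equal volume of 8% paraformaldehyde to the medium, leave it for 15–20 minutes and collect the washings as formaldehyde waste. Fixed layers tolerate washing better, although they still need the gentle program. Remember to allow for the residual volume when making up stains.

Test the settings on a spare differentiated plate, with a few columns rinsed by hand for comparison. Image the same wells before washing, after aspiration alone and after dispensing. Damage after dispensing means that the flow is still too fast or too direct, whereas damage after aspiration means that those pins are too low. If particular rows remain worse, clean the manifold, because partly blocked tips can squirt sideways. Accept the program when whole-well nuclear counts and lipid signal match the hand-rinsed wells.

Some ELISA washers cannot dispense slowly enough. In that case, ask about an angled cell-washing manifold, or use the washer only for aspiration and add liquid with a 96-channel pipettor or bulk dispenser at low speed. Collagen-coated plates give extra margin if slight lifting persists.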